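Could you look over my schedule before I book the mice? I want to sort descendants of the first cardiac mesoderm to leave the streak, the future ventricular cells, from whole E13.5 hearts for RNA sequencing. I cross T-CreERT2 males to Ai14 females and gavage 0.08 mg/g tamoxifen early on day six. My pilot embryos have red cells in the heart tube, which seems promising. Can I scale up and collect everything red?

Dosing early and trusting the drug to clear is the standard choice, but it will fill your sort with later mesoderm. Activity lasts at least a day, and atrial and outflow progenitors leave only hours after ventricular ones, when T is stronger. Expect their tissues to be labelled roughly three times as completely. Dosing a day before T starts gives sparse label with no assurance of selectivity.

I would switch to Foxa2-CreERT2, which spares atria. Mate for two hours, call that E0, and gavage at E6 plus 21 hours. Budget for about a tenth of ventricular myocardium being red, and for some blank hearts. Outflow tract, endoderm and axial mesoderm will also carry label, so dissect them away.

Before sorting, section E12.5 hearts and calculate red area over total myocardial area for each chamber. Your heart tubes are too young to show atrial exclusion.

Keep the T line for confirming order: as you delay dosing towards E7 plus 7 hours, ventricles should lose label first. The Cre-level explanation is correlative, but you can check the rise by staining both stages together for the oestrogen receptor domain.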